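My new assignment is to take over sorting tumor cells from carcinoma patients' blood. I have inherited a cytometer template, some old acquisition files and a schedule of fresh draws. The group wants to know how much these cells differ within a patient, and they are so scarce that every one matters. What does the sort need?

Above all, I mustn't reject cells for carrying CD45, because some tumor cells do, possibly through leukocyte vesicles. I'll identify white cells with pooled CD3, CD14, CD16, CD19, CD20 and CD56, then keep cocktail-negative, EpCAM-positive cells in two tubes according to CD45. Can I bin the rest? No, since CD3, CD14 and CD16 also turn up on tumor cells. Cocktail-positive, EpCAM-positive events get a third tube, and no verdict until imaged and preferably copy-number profiled. Purity is poorly established, so I'll check the other tubes that way too.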